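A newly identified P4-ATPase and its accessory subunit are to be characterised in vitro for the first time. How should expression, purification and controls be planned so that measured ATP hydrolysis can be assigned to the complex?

Co-express the two subunits, purify the intact complex, and compare its lipid-stimulated activity with that of a catalytically dead version prepared identically.

I would start in protease-deficient Saccharomyces cerevisiae, inducing both genes with galactose for 18 to 24 hours at about 20 °C. Insect or HEK293 cells are better if a mammalian complex expresses poorly. Put a cleavable Twin-Strep or biotin acceptor tag on the ATPase and a different tag on the partner, and screen tag positions at small scale.

Solubilise washed membranes in 1% DDM, with or without 0.2% CHS. Follow affinity capture with gel filtration in pH 7.5 buffer containing 150 mM NaCl, 10% glycerol and 0.03% DDM, or LMNG if stability is poor. A second capture through the partner excludes complexes with host Cdc50 proteins. Check for contaminating ATPases by mass spectrometry.

Use an NADH-coupled assay with 1 to 2 mM ATP, 5 to 10 mM magnesium chloride and a few micrograms of protein per millilitre. Screen PS, PE, PC and glucosylceramide at around 0.1 mg/mL, keeping detergent constant, with these controls:

- Change the DGET glutamate to glutamine for your dead control. Mutating the phosphorylated aspartate is also standard, but in some flippases it impairs assembly and sharply lowers expression of both subunits. A scarce mutant is a weak control, because any contaminant travelling with the complex is depleted too. Before scaling up either mutant, blot its membranes beside wild type for both subunits and confirm in a pilot purification that it retains its partner.
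- Run a mock purification from empty-vector cells, along with blanks lacking protein.
- Test vanadate and beryllium fluoride, which should inhibit, although they also affect other P-type ATPases. Azide and bafilomycin help exclude F-type and V-type contaminants.
- Assay across the gel filtration peak, where activity should track both subunits.

Report initial rates from three independent preparations. If the wild type seems inactive, suspect autoinhibition and try phosphoinositides or terminal truncations before abandoning the construct. Phosphoenzyme formation from radiolabelled ATP can show that it is competent even when the substrate is unknown.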